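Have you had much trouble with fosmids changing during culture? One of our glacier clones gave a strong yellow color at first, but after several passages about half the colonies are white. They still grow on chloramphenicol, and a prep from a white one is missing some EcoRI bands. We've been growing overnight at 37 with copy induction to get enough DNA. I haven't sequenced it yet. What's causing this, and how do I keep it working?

This is a familiar problem with induced fosmids, and yours sounds like a deletion affecting the pigment genes. High copy number makes the pathway costly, so deletion mutants outgrow the original while keeping chloramphenicol resistance. A contaminating clone is less likely, and would give a largely different EcoRI pattern, whereas a deletion retains most parental bands.

- Go back to the earliest glycerol stock, streak without inducer, and freeze several stocks from a verified yellow colony. If none survives, transform an early DNA prep into fresh EPI300.

- Maintain it uninduced at 25 to 30°C with 12.5 µg/mL chloramphenicol, and avoid serial passage. Adding 0.2% glucose to starters helps repress induction.

- For DNA, dilute a fresh starter into glucose-free medium and induce for only four to five hours. If deletions persist, skip induction and prep 250 to 500 mL.

- Check each prep by digest against the earliest material, and plate some of the harvested culture to count white colonies. Allow a few days for color, since uninduced colonies may be pale.

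Send one yellow and one white clone for nanopore sequencing before discarding anything. The deleted region may point straight to your pigment genes, and its endpoints will show whether repeats or an insertion sequence are responsible.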